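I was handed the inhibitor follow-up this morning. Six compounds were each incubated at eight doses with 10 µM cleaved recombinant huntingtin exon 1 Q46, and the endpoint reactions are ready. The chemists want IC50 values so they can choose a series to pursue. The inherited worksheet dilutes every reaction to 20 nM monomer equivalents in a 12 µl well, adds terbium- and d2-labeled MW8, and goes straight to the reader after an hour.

A hasty run would yield IC50 values fitted to background, because even my vehicle control would probably read blank. MW8/MW8 TR-FRET covers about two logs upward from roughly 40 nM; only washed electrochemiluminescence takes this pair to picomolar levels. I'll try 750 nM, so that 80% inhibition still leaves 150 nM if the control is fully aggregated. My wells need 2 ng donor and 20 ng acceptor, double the 6 µl recipe. That floor is only approximate, so I'll titrate the vehicle reaction twofold first and confirm proportional signal across those concentrations.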